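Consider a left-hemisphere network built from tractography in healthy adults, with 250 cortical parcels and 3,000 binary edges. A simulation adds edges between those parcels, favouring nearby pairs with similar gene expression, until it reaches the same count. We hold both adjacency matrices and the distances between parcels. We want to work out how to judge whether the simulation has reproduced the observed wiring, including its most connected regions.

Begin with geometry. Nearby parcels connect often, so two ends of a short edge tend to share neighbours. Long edges close fewer triangles but often link hubs.

The customary score, max(KS), takes the largest value of |F_model(x) − F_data(x)| across the cumulative distributions of degree, clustering, betweenness and length. Parcel identities disappear from these distributions.

Now replace edges with absent ones of similar length. The length term barely changes. Moving short edges tends to break triangles, shifting clustering and raising the score. Moving long edges breaks fewer, and can transfer high degree to other parcels while leaving its distribution similar. Hence the change that displaces more hubs earns the smaller penalty.

We must therefore restore identity and separate lengths. For observed edges E and simulated edges G within a band, calculate recovery = |E ∩ G|/|E| and false fraction = 1 − |E ∩ G|/|G|. Use boundaries near 30 and 90 mm, and also rank-correlate parcel degrees.

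This argument suggests a direction without fixing its size. To find that, rewire your own network shortest-first, longest-first and randomly, averaging about 30 runs.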